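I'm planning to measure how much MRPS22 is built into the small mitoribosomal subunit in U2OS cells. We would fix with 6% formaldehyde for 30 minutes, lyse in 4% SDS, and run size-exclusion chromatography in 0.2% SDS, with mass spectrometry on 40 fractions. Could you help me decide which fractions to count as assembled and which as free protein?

An elution profile in SDS shows only the assemblies that survive fixation and extraction. In U2OS cells treated your way, many complexes survive, but 28S mitoribosomal proteins appear only as monomers. MRPS22 will therefore elute late even if it was fully assembled in the cell, and no choice of fractions will recover that information.

Leave out the formaldehyde and SDS. Make a native extract and run the column in nondenaturing buffer, where the 28S subunit resolves well. Count the MRPS22 that co-elutes with the other small-subunit proteins at high mass as assembled.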